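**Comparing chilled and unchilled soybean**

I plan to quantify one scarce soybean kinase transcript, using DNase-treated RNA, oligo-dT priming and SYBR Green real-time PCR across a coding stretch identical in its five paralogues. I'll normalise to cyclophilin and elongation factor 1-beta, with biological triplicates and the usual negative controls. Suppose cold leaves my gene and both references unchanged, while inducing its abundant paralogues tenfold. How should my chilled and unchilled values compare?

I start with what my primers can distinguish. The stretch is identical in my gene and its five paralogues, so cDNA from all six gives the same amplicon. Oligo-dT priming copies them all, and DNase removes only genomic DNA. I am therefore measuring the family total, to which my scarce transcript contributes little. If it supplied, for illustration, 1 of every 100 copies before chilling, the total would rise from 100 to 991. Stable references would preserve that rise, and the melt curve would show one reassuring peak.

Could primer dimers distort the comparison, since SYBR Green reports any double-stranded DNA? They matter when genuine product appears late, but the abundant paralogues should bring this signal up early. With clean no-template controls, dimers are unlikely to contribute appreciably.

I should expect my chilled values to be nearly tenfold higher, crossing threshold about 3.3 cycles earlier at ideal efficiency, even though my gene has not changed. To measure it alone, I need primers in a divergent region, probably the 3′ untranslated region, checked against each paralogue's template to confirm that they discriminate. That assay should give a chilled to unchilled ratio near one.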